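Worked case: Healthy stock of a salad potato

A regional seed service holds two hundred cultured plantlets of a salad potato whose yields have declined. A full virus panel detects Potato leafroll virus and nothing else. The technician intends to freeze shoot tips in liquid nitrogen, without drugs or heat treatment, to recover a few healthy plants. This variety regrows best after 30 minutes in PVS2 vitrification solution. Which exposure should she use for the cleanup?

She should use 30 minutes. Prolonging PVS2 treatment until just 3–5% of frozen tips regrow is a sacrifice reserved for stubborn viruses such as Potato virus S, which probably persist in cells near the meristem that ordinary exposures protect. Her only virus is leafroll, which is confined to the phloem. The meristem has no mature phloem, and ordinary freezing kills the differentiated tissue that harbors the infection. Harsher treatment would therefore waste shoots. She can freeze as usual, test regenerants by RT-qPCR at three months, and confirm negatives after three greenhouse months.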